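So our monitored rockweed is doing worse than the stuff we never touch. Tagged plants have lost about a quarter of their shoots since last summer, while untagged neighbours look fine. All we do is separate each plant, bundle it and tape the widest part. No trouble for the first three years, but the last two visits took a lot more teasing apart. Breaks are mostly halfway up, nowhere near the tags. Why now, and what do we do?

Most likely something has recently started binding the shoots together, and teasing them apart now tears or weakens them. My bet is young mussels, whose threads stitch fronds together. A heavy settlement would explain why three years of the same handling did no harm, and why the breaks are halfway up. Tangled epiphytic algae are the next candidate, followed by cumulative wear where the tape goes, though wear wouldn't explain the tangling.

On the next tide, look inside tagged and untagged plants with a hand lens. Tiny shells and tough threads near the breaks mean mussels, while tufts rooted on the fronds mean epiphytes. Clean shoots scuffed at tape height point to bundling, which calls for a soft tape, less tension and fewer visits.

Meanwhile, stop separating any plant that resists, and don't pick the fouling off. Work on wet plants, recording length where it comes freely, basal shoot counts and a fouling score. Canopy depth and photographs make a gentle fallback. To confirm the cause, mark some untouched neighbours on the rock and count their shoots too, since a quarter can go missing without being obvious.

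If it's mussels, switch permanently to taping all shoots 2 to 3 cm above the holdfast, so the canopy can stay tangled. Calibrate mass against length times basal girth using plants harvested outside the plots. Expect a looser fit, and remeasure some plants to check repeatability.

Flag the last two visits in your data. Girths may include trapped material, and the shoot losses probably don't represent the bed. Damaged plants will take years to recover, so add replacements now.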